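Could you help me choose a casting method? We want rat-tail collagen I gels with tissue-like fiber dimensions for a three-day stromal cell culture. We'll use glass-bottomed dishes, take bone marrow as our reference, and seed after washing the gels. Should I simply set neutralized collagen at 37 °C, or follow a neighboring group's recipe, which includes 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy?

Osmotic injury from PEG needn't decide this, since your cells arrive after the washes.

Whenever a material assembled in dilute solution stands in for a tissue, I ask whether it will come out too fine. That happens with collagen when the target is coarse, as perimysium is. There you'd want your neighbors' recipe, which gives long, thick bundles beyond those from gelation at 4 °C. Larger PEG at equal occupancy gives shorter, thinner fibers, possibly owing to viscosity, and omitting PEG gives the finest.

But the mismatch needs a large-fibered target, and yours is marrow. Its fibers are under 0.5 µm wide and up to 20 µm long, which is what uncrowded collagen already resembles. Take the simple route: neutralize to pH 7.5, cast, incubate for an hour at 37 °C, wash and seed.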